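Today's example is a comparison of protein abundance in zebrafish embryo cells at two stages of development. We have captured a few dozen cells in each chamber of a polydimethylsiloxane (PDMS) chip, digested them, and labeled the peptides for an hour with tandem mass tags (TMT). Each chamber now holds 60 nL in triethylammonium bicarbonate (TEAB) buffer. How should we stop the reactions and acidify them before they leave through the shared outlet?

You should quench with Tris. At the bench you would reach for hydroxylamine, but inside PDMS, hydroxylamine followed by formic acid can darken the channels and produce bubbles that displace sample and block flow. You might blame carbon dioxide from the bicarbonate, yet changing the quencher avoids the trouble with TEAB still present.

Tris has a primary amine that consumes leftover tag. To our 60 nL, add 20 nL of 200 mM Tris at pH 8, giving 50 mM. Shake for a full hour. The familiar 15 minutes is too short, because mixing alone can take about that long or longer.

Next, add 80 nL of 10% formic acid to reach 5%. Notice that the chamber must now hold 160 nL. If you used an acid-cleavable surfactant, incubate for 55 minutes at 40 °C. Then pool and desalt on C18.

The evidence for this incompatibility is qualitative and comes from one platform, so rehearse in a blank chip and photograph each step. The chambers should look as clear after acidification as they did after labeling.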